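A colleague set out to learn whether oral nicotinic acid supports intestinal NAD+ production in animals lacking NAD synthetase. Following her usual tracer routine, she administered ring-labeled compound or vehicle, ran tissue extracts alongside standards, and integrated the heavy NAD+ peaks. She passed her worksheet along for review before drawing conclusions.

Integrate the unlabeled peak too, and calculate dosed minus vehicle means for unlabeled and total NAD+ per gram, with confidence intervals. Let the total decide whether the pool grew. The present worksheet could overlook almost the entire response, since BST1 can remove the tagged ring from nicotinic acid riboside and install endogenous nicotinamide, bypassing the missing enzyme. If unlabeled NAD+ accounts for the growth, examine the ribosides. More labeled nicotinic acid riboside together with more unlabeled nicotinamide riboside points to this swap. Otherwise, report the route as unresolved.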